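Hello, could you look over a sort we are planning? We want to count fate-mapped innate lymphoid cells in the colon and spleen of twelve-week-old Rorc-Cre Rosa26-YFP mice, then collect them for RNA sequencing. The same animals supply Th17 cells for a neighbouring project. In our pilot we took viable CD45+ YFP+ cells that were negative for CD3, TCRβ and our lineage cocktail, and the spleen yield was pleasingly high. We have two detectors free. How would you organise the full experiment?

Animals that supply Th17 cells have a T cell compartment, and with Rorc fate mapping their αβ T cells are YFP+. Your pilot separates that huge population from rare ILCs using two markers that T cells can lose from their surface together. Even slight leakage can leave a gate that is about two fifths to four fifths T cells, which may explain the yield and would distort your sequencing. Activated T cells with little surface receptor remain high for CD5, so I would plan around that.

First, spend one free detector on CD5 alone, since burying it in the cocktail makes dim cells harder to resolve. Keep CD3 and TCRβ, and prepare a fluorescence-minus-one control for CD5.

Second, select live CD45+ singlets that lack lineage markers, CD3 and TCRβ and express YFP. View these on a CD5 axis, set the cutoff between the control's background and the sample's own T cells, and collect the negative side for sequencing.

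Third, calculate the CD5+ proportion, f, separately for each colon and spleen. Multiply each apparent frequency by (1 − f), and publish the CD5 plots beside the numbers. Estimates of this contamination are sparse and depend on the panel, so never substitute someone else's fraction.

Fourth, before paying for libraries, sort both sides of the cutoff and measure Trac and Trdc by quantitative PCR. Include αβ T cells, γδ T cells and a non-T population as references. Strong Trac expression on the positive side points to αβ T cells without proving rearrangement. If you can obtain RAG-deficient reporter mice, their gate should have no CD5+ population, and their ILCs should resemble your collected cells.

Label the pilot material by its markers, noting that it may be rich in T cells. Your cleaned population will still include former RORγt expressers, so stain an aliquot for RORγt if you want to count current ILC3s.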